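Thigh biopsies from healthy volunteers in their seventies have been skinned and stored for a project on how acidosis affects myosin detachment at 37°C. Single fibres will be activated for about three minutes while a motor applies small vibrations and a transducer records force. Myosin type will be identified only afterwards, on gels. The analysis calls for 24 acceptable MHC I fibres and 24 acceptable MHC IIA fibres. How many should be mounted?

Each acceptable recording arises from two events: a fibre of the right type is picked, with probability p, and it passes quality checks, with probability 1 − e. Testing N fibres therefore yields Np(1 − e) on average. For a target n, calculate N = n/[p(1 − e)] for each type and take the larger answer.

Here e is the fraction fitting poorly or losing over 10% of their tension. Fast fibres' reputation in the heat might suggest e = 0.8. With a IIA share of 0.55, that demands 219 fibres.

However, e appears to depend on protocol. Force passes through the attachments, and imposed movement adds strain. Clip onto glutaraldehyde-fixed ends, activate first at 15°C, supply regenerated ATP and dithiothreitol, and restrict oscillations to 0.05% of length. Then e is roughly 0.05 for both types.

With similar exclusions, the scarcer type governs. Taking p = 0.35 for MHC I gives 24/(0.35 × 0.95), or 73 fibres, rising to 78 at a cautious e = 0.12.

Both inputs rest on limited experience, so update them from your own gels and rejections.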